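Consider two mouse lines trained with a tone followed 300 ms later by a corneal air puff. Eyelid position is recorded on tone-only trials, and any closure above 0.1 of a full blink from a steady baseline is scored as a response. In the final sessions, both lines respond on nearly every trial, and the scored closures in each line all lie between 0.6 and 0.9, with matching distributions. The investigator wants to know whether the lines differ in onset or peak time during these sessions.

Compare the latencies directly, using all scored responses. Fit the following model once for onset and once for peak time:

`latency ~ line + factor(session) + (1|mouse) + (1|mouse:session)`

The random effects account for trials that share an animal and a session.

This comparison needs more care when one line learns poorly. Small, randomly timed eyelid movements can exceed 0.1, and they make up more of the scored trials in animals that seldom give a learned blink. They draw both latencies toward the middle of the search window and imitate a timing defect. In that case, one plots amplitude against latency and includes each trial's amplitude in the main model.

Here, however, the smallest scored closure is six times the threshold, and the lines respond equally often and equally strongly. Neither has a population of marginal movements to distort its mean, and there is no difference in size to adjust for.

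Report each line difference with its confidence interval, alongside response frequency and amplitude. A clear latency difference can be read as a difference in timing.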